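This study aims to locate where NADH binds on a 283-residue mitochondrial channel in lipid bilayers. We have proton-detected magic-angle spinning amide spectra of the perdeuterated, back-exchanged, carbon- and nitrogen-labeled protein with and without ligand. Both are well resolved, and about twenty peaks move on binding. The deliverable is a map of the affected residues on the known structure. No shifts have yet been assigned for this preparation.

We will reserve time at the outset for one complete pair of linking experiments in addition to the six standard assignment 3Ds. A moving peak can be mapped only if its residue is known. The standard set groups carbons through amide peaks, which overlap at this size, and may let automation identify only a quarter of the sequence. Most of the binding site could then be missed. One extra pair may roughly double coverage.

1. We will acquire (H)CANH, followed by brief pilots to establish the sensitivity and duration of the longer experiments.

2. We will complete the standard set with (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH.

3. If signal is adequate, the pair will be 4D (H)COCANH and (H)(CO)CACONH, with nonuniform sampling as needed. These match neighbors on CO and CA jointly. Failing that, we will use 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which report adjacent nitrogens.

4. All experiments will be entered in the FLYA library. Calculations will use ten runs, a population of 50, 15,000 iterations, and tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei.

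5. Acceptance will require agreement in at least 80% of runs. Coverage will include only stretches of two or more residues, each with at least two assigned backbone atoms.

6. Because the expected gain is not established across proteins, we will repeat the calculation on subsets of the peak lists. When coverage plateaus, effort will shift to manual extension, as more spectra are unlikely to add much.

7. Every automated stretch will be inspected, in the 4Ds where available, and unconfirmed stretches will be excluded.

8. We will map shift changes only for verified, resolved amides. Unassigned residues, including those invisible through motion or incomplete back-exchange, will be marked as having no data and will not be treated as unaffected.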